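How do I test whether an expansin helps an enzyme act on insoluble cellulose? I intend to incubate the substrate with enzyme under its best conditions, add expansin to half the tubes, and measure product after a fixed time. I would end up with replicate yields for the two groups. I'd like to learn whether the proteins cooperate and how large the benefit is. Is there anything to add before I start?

Best answer: Add pH as a factor straight away. Run the enzyme's optimum, about one unit below it and about one unit above it, with triplicate expansin tubes and triplicate controls at each.

The conditions that suit an enzyme alone can be poor ones for detecting help. With Equisetum HTG, the expansin EXLX1 boosts cellulose grafting most at pH 4.5 and moderately at 6–6.8, while its effect at the enzyme's optimum of 5.5 is insignificant. Your design would miss that cooperation altogether. The same dip isn't established for other pairs, but covering the possibility takes only a dozen more tubes and their blanks.

Match the control to your preparation, which means empty-vector lysate if the expansin is a crude lysate. Check the actual pH of mock reactions, and pick an enzyme amount and time that keep product formation linear throughout.

Subtract inactivated-enzyme blanks to get mean yields E with expansin and C without. A small C inflates fold changes, so report both E − C and E/C at every pH, and base any follow-up on the pH with the largest clear gain in product.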